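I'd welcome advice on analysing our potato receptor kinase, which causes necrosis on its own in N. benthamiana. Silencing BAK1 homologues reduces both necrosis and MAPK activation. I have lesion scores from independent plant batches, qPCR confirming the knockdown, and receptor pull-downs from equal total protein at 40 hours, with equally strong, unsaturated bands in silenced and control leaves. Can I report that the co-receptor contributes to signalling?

A rushed report could overstate your certainty by counting every infiltrated spot as independent, but your biological reading is sound. Knockdowns become ambiguous when losing the co-receptor also depletes the receptor, as can happen with SOBIR1, because receptor shortage could then explain the healthier leaves. Your pull-downs show equal receptor before collapse. That explanation is excluded, so you can proceed with the ordinary comparison without adding dominant-negative constructs to resolve it.

1. Summarise the lesion scores for each plant, and compare silenced with control plants while accounting for batch.
2. Quantify activated MAPK against a loading control, using samples taken at the same time after infiltration.
3. Put the receptor blot and the knockdown qPCR beside those results, so readers can see that the same amount of receptor produced a smaller response.
4. Report that BAK1 homologues are needed for full signalling by this receptor in this assay.

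Note that the silencing fragment may also affect related SERK genes, and leave open which protein phosphorylates which, since you have not tested that.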